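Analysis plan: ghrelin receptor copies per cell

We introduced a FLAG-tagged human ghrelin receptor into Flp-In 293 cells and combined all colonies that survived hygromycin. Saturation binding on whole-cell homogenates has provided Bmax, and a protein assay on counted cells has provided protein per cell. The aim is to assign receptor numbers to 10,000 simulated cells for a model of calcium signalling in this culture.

Binding will fix only the mean: 0.602 × Bmax (fmol/mg) × protein per cell (pg). We will treat the distribution's shape as unknown because, depending on the receptor, resistant cells sharing one integration site can range from undetectable to very high expression. Anti-FLAG flow cytometry against parental cells will determine that shape. Until then, we will simulate 0%, 25% and 50% negative cells, with coefficients of variation of 0.35 to 1.5 among expressers, keeping the overall mean constant. These values are stress tests. Any conclusion that differs between them will await the staining.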